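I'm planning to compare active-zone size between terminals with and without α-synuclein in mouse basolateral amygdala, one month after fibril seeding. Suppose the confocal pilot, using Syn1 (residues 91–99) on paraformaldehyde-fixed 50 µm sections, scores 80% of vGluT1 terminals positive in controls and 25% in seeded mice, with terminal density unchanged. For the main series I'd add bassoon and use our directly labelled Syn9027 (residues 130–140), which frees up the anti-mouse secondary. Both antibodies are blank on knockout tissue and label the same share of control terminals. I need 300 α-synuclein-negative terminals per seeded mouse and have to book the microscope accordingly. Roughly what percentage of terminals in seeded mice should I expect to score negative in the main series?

Taken at face value, your pilot gives 75% negative terminals, so you would need to score 400 per mouse. That carries over only if the two antibodies agree in seeded tissue, and so far you have compared them in controls and knockouts, neither of which contains aggregates.

Unchanged terminal density argues against selective terminal loss explaining the drop. The blank knockouts make nonspecific staining unlikely, and matching control counts suggest that direct labelling has not cost you much sensitivity. Adding bassoon should not alter the score appreciably if the channels are well separated.

The epitopes are the larger concern. Residues 91–99 lie at the edge of the fibril core and can become inaccessible when the protein assembles, especially in fixed tissue without retrieval. Residues 130–140 lie in the flexible tail, which generally stays exposed. A terminal holding aggregated synuclein could therefore be negative with Syn1 and positive with Syn9027.

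Seeding could also really empty terminals by drawing protein into inclusions elsewhere, in which case both antibodies would lose signal. Truncation of the tail, or phosphorylation at neighbouring serine 129, might weaken Syn9027 binding too. However, those modifications would have to affect most molecules in a terminal to turn it negative, and your pilot cannot distinguish emptying from masking. I would not count on the extra 55 percentage points surviving the switch.

What should survive is the roughly 20% that are negative even in controls. This also affects your comparison, since many negatives in seeded mice may be terminals that never had much synuclein.

I would expect about 30% to score negative, and would book for 20%, which means 1,500 terminals per seeded mouse. Before confirming the booking, stain adjacent sections from a seeded pilot animal with the two antibodies and compare their negative fractions. I am moderately confident that the result will be well below 75%, but much less sure of the exact figure, because it rests on reasoning about epitope access and the amount of true depletion is unknown.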